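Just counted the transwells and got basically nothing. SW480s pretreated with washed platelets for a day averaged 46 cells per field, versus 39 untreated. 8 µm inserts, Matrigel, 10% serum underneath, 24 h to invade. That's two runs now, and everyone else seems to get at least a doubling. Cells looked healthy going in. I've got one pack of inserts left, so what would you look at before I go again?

I'd first check whether the platelets are changing the cells at all, which costs no inserts. My best bet is a weak or short pretreatment, since 24 hours can be too little for an invasive phenotype. On an ordinary plate, compare 24 and 48 hours at roughly 100 and 500 platelets per cell in low serum, using fresh platelets that are CD62P low and respond to agonist.

Include 5 ng/mL TGF-β, and read pSMAD2 at one to two hours, then morphology and EMT markers. SW480 is deficient in SMAD4, so phosphorylation may occur with little transcriptional response. If only TGF-β works, fix the platelet prep or dose. Medium calcium can also blunt induction, probably by activating platelets early, so try EGTA just before adding them, roughly equimolar with the calcium (2 mM in DMEM, less in RPMI or L-15). It may not help SW480, and excess blocks induction and loosens cells, so titrate with EGTA-only controls and wash it out before invasion. If neither platelets nor TGF-β shifts the markers, try a responsive line such as A549, and check whether the published doublings used your line and protocol.

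Next I'd suspect the assay window. With 39 cells per field, they can get through, but serum carried into the top chamber or uneven Matrigel could flatten a difference. Starve overnight, recount after pretreatment, and seed equal numbers of single cells without serum, as platelet-induced clumps cross poorly.

Then spend a few inserts on duplicate treated and untreated wells, with and without Matrigel, allowing 48 hours for the coated ones. A gain only on uncoated inserts suggests thinning the Matrigel. If neither improves, save the rest, because the effect in your SW480s may simply be small.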